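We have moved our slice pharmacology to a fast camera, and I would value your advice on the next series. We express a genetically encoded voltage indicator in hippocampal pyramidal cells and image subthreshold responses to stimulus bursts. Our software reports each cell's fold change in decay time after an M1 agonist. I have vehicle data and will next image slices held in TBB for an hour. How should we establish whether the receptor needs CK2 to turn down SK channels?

Put a patch electrode at the center of this series. The camera still measures EPSP decay, which CK2 inhibitors prolong on their own. TBB does it even with SK blocked. A fold change discards that shifted starting point, so you could see an apparently complete block while M1 goes on inhibiting SK.

1. Treat slices for an hour or more with vehicle, 10 μM TBB or 10 μM TMCB. Include 100–200 nM Go6976 to test PKC.
2. Voltage-clamp through gramicidin perforations (80 μg/ml, potassium-based internal) in 1 μM TTX and 10 μM XE-991.
3. Collect tails following 100 ms pulses from −50 to +10 mV, first at baseline, next in agonist, last in 100 nM apamin.
4. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) against vehicle, with confidence intervals. If CK2 is required, both of its inhibitors should bring F toward 1.

These somatic currents may overlook regulation confined to spines. Experience also differs between laboratories, so image a 20–30 minute TBB wash-in, with and without apamin. Use the optical data as support only if the inhibitor leaves decay unchanged.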